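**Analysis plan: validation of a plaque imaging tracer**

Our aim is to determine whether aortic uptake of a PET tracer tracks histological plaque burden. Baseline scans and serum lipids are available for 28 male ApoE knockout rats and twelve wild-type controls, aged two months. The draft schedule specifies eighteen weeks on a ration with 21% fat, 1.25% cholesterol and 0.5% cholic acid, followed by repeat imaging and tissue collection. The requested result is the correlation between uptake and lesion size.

The correlation depends on knockouts reaching the second scan, so the proposed Paigen ration will be replaced. Although wild-type rats live on it for months, it can wipe out a knockout cohort in under two weeks. Death is sudden and appears to result from pulmonary edema following lipid overload.

1. **Select the ration.** Chow is the default and should yield mild root lesions by the final scan. If these would be too small to image, we will evaluate a cholate-free Western diet or a Paigen diet with 15% fat. Neither is presumed safe, even with gradual introduction.

2. **Establish survival before enrollment.** Four knockouts will receive the candidate for a minimum of four weeks while the remainder eat chow. Breathing and activity will be recorded at least twice daily from day one, since weight and liver tests are unreliable warnings. Lipids will be sampled before feeding, at about five days and weekly. A sustained sharp rise will end feeding, and animals breathing with effort will be euthanized.

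3. **Investigate losses.** Lungs, right ventricle, aorta and kidneys will be collected promptly. Oil Red O staining will use frozen tissue to preserve fat. Any edema or emboli will disqualify the candidate.

4. **Quantify disease.** The main study will include chow-fed rats of both genotypes. Ten sections will be cut through the aortic valve at intervals of about 180 µm. Burden will equal 100 × stained plaque area / root area, averaged within each animal. Comparison with chow-fed knockouts will show whether the ration increased it.

5. **Assess the tracer.** We will report the Spearman correlation between root uptake and burden among knockouts, with a confidence interval, and list all losses by group.

The hazard is documented mainly in male Sprague Dawley rats, other laboratories have had mixed outcomes, and no safe fat threshold is established. Investigators must therefore check survival in this colony during the pilot and throughout the main study.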